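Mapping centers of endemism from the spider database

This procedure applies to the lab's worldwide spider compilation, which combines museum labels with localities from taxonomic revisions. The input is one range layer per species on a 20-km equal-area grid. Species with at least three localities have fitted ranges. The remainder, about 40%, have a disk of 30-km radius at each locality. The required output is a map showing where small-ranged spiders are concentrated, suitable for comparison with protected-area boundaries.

The 40% of species drawn as disks have areas that were assigned by us and are usually too small. Weighting by inverse area would therefore promote collecting sites to hotspots.

1. Weight all species by 1/(area + c), starting at c = 60,000 km². This is roughly twenty disks, because a disk-sized correction leaves most of the distortion.
2. Sum within cells and outline the top 10% of land, so that runs are comparable.
3. Repeat at 0, 5,000, 15,000, 30,000 and 120,000 km². The default was chosen visually, and closely spaced values can conceal shared artifacts.
4. Keep the lowest c that fades most isolated disks while retaining well-documented small centers. Excess damping reduces the map to richness. Record which centers are sensitive.
5. Compare with smoothed record density, since bias persists. Fit a spatially cross-validated random forest of log rarity on density, climate, elevation, realm and vertebrate rarity, then predict at maximum density throughout. Flag centers that disappear, and label new ones as survey targets because they are only predictions.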